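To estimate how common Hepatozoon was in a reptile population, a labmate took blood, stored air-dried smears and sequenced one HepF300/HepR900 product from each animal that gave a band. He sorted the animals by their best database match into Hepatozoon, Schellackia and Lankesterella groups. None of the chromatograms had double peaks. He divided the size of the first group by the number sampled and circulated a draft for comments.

Assigning one parasite per clean sequence is the usual practice, but it assumes that a second parasite would show in the trace. These primers preferentially amplify Schellackia and Lankesterella when either accompanies Hepatozoon, their intended target. His draft may therefore undercount both Hepatozoon and co-infections, especially if Hepatozoon is locally common.

He should keep the two eimeriorinid identifications and relabel every animal in those groups as undetermined for Hepatozoon. Their extracts then need a hemogregarine-specific PCR, for example with the HEMO pair, or melt-curve qPCR. His stored smears can help, since gamonts establish hemogregarine infection. An empty smear can miss a light infection, so "not detected" must wait for a negative independent molecular result.

With P verified positives and U animals still unresolved among N sampled, he should report detected prevalence from P/N to (P+U)/N. Running qPCR on everyone would be better still, as light infections probably account for more misses than masking does. The primer preference rests on few observations, and known mixtures would show its strength in his hands.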